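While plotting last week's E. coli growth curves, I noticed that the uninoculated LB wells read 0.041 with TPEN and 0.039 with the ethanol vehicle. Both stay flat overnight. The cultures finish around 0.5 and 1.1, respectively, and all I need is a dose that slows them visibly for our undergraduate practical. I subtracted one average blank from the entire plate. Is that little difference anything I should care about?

No, a difference of 0.002 is within ordinary well-to-well variation, and one average blank is fine. It shifts each reading by about 0.001, against a gap of about 0.6 between your cultures, so there is no need to replot. The flat blanks also show that nothing grew or precipitated appreciably overnight.

Your dose gives roughly half the final OD, which students should see easily. If they will only follow growth for a few hours, check that last week's curves separate within that window. If so, keep the same dose, inoculum and ethanol control, and use the same batch of LB, since its metal content affects how strongly TPEN inhibits.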